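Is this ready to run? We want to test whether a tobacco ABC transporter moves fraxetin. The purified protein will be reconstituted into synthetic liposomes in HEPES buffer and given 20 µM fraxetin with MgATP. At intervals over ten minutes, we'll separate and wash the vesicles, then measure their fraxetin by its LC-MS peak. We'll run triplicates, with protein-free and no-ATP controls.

With any readout tied to one exact molecule, I ask whether something in the tube could remodel it, since the product would register as a loss. A protein can vanish from an antibody blot after enzymatic sugar removal, for example, possibly because the binding site has been altered.

For fraxetin, the trouble arises in intact cells, which attach sugars and stockpile the products. An exporter can run down that stock while free fraxetin rises, so the parent points the wrong way. But glycosylation takes a glycosyltransferase and a sugar donor, and your defined mixture contains neither. No conjugate pool can form.

Go ahead as written. Plot vesicle fraxetin against time, and take accumulation above both controls as evidence of ATP-driven transport.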